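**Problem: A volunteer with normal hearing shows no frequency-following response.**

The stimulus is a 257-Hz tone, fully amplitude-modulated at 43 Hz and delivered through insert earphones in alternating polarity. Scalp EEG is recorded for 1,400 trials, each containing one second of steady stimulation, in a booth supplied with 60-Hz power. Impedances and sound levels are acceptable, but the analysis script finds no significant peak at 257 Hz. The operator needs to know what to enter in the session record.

Test 214 Hz as well as 257 Hz, and accept a response at either. Modulation puts sound energy at two sidebands, 43 Hz below and above the carrier. Although each is 6 dB weaker than the carrier, some healthy listeners have a detectable response only at a sideband. A script that looks only at 257 Hz misses them.

1. Fix the targets from the stimulus settings. The candidates are 214, 257 and 300 Hz. Remove 300 Hz because it is a mains harmonic. Keep the 43-Hz envelope response as a separate analysis.
2. Average the waveforms for each polarity, then subtract one average from the other. Adding them would cancel both targets.
3. Fourier transform the steady one-second segment without padding. It holds whole cycles of both frequencies.
4. Divide the power at each target by the mean power in 20 nearby bins. Skip mains harmonics and other response frequencies, including the envelope harmonics at 215 and 258 Hz.
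5. Mark the response present if either ratio exceeds 4.05. This is the F(2, 40) threshold at 0.025 per target, and it assumes locally flat noise. Rescore every volunteer this way, including those who already passed.
6. Run the complete rule on the same number of silent epochs to estimate false positives. Also record with the earphone tube clamped. Stimulus leakage contains sidebands too, so a peak that survives clamping points to an artifact.

Enter the frequencies that passed in the record. A pass at 214 Hz alone shows phase locking and is compatible with normal variation. Expect only a small minority of volunteers to change category. The supporting evidence is limited, and noise can hide a carrier peak, so repeat the session if the pattern matters.

If neither target passes, review the noise floor and accepted trial count, then enter "not detected." That entry is not a diagnosis of impairment.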